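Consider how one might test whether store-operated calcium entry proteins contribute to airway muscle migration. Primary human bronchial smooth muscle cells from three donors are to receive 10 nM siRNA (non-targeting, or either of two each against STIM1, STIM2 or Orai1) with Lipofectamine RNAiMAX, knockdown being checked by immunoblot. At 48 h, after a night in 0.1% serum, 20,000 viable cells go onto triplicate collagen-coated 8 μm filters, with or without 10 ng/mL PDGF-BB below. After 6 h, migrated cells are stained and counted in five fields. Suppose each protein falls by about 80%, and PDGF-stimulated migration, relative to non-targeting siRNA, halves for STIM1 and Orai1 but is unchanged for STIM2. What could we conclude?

I start with what a filter assay assumes. It was developed for leukocytes, which are small, fast, comfortable in suspension and unlikely to divide during the test. Bronchial smooth muscle cells are larger and slower, and must attach and spread before crossing. Still, collagen gives them a suitable substrate, they can deform through 8 μm pores, and six hours is enough for a measurable fraction to cross. PDGF is also a mitogen, but serum-starved cells need roughly a day to divide, so proliferation could hardly create a twofold difference.

Could the knockdown cells simply be unhealthy or attach poorly? To explain the result, about half would have to die or fail to attach despite equal viable numbers being loaded. That seems unlikely with 10 nM siRNA and a matched transfection control. The wells without PDGF help here, since a general defect should lower their counts too. An off-target explanation is also improbable if both sequences agree for each of two proteins known to work together.

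I am more careful about the STIM2 result. Using knockdown to test necessity assumes that the remaining protein is insufficient, and 20% might still support some function. The same depletion was enough to expose a role for STIM1 and Orai1, so the contrast is informative, although it cannot show that STIM2 is entirely dispensable.

I would conclude that STIM1 and Orai1 are each needed for full PDGF-BB-stimulated migration of these cells, while STIM2 is not limiting at about 80% depletion. That fits a contribution from STIM1–Orai1 store-operated calcium entry, though calcium entry itself was not measured. If unstimulated migration is preserved, I would attribute the effect to the PDGF response, and if it falls proportionally, to motility or adhesion more generally.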